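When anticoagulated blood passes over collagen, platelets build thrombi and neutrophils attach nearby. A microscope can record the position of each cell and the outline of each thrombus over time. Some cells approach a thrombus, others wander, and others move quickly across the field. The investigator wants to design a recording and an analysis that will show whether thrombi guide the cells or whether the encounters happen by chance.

Begin with what gives a track its direction. Flowing blood delivers platelets, and growing thrombi probably release attractants that the current draws into downstream plumes. A neutrophil climbing a plume therefore crawls upstream. Ending platelet delivery would let the signal fade even though the thrombus remains visible.

It follows that tracks must be recorded while whole blood flows. Washing for a clearer image, or stopping the pump, slows healthy cells and removes their upstream preference. The remaining steps follow from this requirement.

1. The source must grow, so coat with 0.2 mg/mL fibrillar collagen and use hirudinated blood within three hours.
2. Labeling must need no rinse, so add 1 µM DiOC6 and 2 µg/mL Hoechst to the blood.
3. Cells must crawl, so use a wall shear rate of 100 s⁻¹, since rolling dominates at 300–500 s⁻¹. In a shallow channel of width w and height h, mean velocity is Q/(wh). The parabolic profile gives γ = 6Q/(wh²), so Q = γwh²/6.
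4. Supply must cover ten minutes of growth and twenty of recording. A 2 × 0.1 mm channel takes 20 µL/min, or 0.6 mL plus dead volume.
5. Edges advance, so segment thrombi at successive times.
6. Rolling reflects the current, so separate it out using tracks and speed distributions. Measure crawling speed, each step's angle to the flow, and distance from cell center to the nearest current edge.
7. Chance also produces proximity, so compare each donor's distances with equally many random tracks, matched in length and speed and started randomly in the same field.

Healthy controls should head upstream and lie closer than random tracks. Otherwise, check flow, shear and growth first.

The plumes are modeled, the attractant is unidentified, and evidence on washout is limited. Measure its effect in a separate channel as a negative control.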